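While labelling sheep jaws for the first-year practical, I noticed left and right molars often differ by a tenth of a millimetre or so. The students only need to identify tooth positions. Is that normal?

Yes, that's completely normal. Left and right teeth rarely develop or wear identically, and a tenth of a millimetre on a sheep molar is also about what you'd get by measuring the same tooth twice with calipers. It won't affect identifying tooth positions, so carry on labelling.

The thing more likely to catch students out is a young jaw. The last lower milk premolar has three lobes and is easily mistaken for a third molar, so flag any of those on your answer key.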